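A plant microscopist whose buffer gives brilliant staining with one antibody will reasonably trust it with the next. Yet 500 mM salt, which suits one series of cell-wall antibodies, can make others label faintly, probably by weakening their binding. The result imitates a scarce target or a failed detection reagent.

The point extends beyond microscopy. A component supplied in quantity can have consequences despite interacting only weakly, and if it is never varied, those consequences pass for properties of the sample.

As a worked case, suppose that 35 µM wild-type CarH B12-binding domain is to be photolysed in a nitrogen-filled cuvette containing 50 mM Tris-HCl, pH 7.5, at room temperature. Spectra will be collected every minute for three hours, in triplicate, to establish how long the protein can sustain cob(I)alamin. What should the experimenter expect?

All three runs share one concentrated component, so their agreement says nothing about its influence. Tris is the equivalent of the salt. A protein that protects Co(I) poorly is the equivalent of the scarce target, and trace oxygen offers the convenient technical excuse.

The outcome itself must be known from experience. Expect the 388 nm band of Co(I) to give way completely to Co(II), at 475 nm, in about an hour. The curves may overlay closely and show sharp isosbestic points, yet they will understate what the protein can do.

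The same conversion is slower in phosphate. Reaction with Tris, impurities and effects on the protein have not been distinguished, so replace the buffer outright instead of merely lowering it as one would the salt. Exchange into 50 mM sodium phosphate and 100 mM NaCl, pH 7.5, and measure both buffers side by side at equal pH, ionic strength, temperature, degassing and illumination. Report the hour as a result in Tris, and the phosphate lifetime as a lower limit for the protein.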